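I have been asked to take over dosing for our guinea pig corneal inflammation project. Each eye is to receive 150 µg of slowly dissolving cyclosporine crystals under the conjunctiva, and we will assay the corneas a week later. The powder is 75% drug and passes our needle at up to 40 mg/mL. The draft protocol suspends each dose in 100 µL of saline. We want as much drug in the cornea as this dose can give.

Do I need all that saline? A broad bleb touches more of the eye, but may also lose more drug to conjunctival blood vessels and lymphatics. At equal dose, a compact deposit can give severalfold higher tissue levels. My minimum volume is dose divided by the product of drug fraction and injectable solids concentration: 150/(0.75 × 40) = 5 µL. I'll inject that anteriorly, after assaying what leaves the needle. Evidence is thin and may not transfer to cyclosporine, so I'll keep a 100 µL group, changing only the saline.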